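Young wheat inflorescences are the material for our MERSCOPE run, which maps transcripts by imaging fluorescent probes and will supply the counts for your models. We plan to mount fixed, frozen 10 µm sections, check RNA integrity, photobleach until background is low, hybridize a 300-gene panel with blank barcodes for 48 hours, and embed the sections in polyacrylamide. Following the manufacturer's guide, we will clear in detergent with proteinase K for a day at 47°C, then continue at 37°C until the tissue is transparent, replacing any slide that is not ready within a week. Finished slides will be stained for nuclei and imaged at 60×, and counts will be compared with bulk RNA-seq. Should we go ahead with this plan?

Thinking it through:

Plant tissue fluoresces strongly, which could bury single-molecule spots. However, young inflorescences have little lignin, you are bleaching until background is low, and blank barcodes will reveal false calls, so that is reasonably covered. Cell walls could also obstruct probes, but a 10 µm section is about one cell thick. Most cells will be cut open, and 48 hours is ample for diffusion over that distance.

The walls matter more when you come to clearing. Detergent removes lipids and proteinase K digests proteins, which together account for most light scattering in animal tissue. Wheat walls are mainly cellulose and other polysaccharides, which neither reagent breaks down. Their refractive index differs from that of the watery gel, so a section can stay visible or cloudy after everything digestible has gone. Additional days at 37°C would do little to change that.

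Your rule could therefore have you wait a week, discard a usable slide, and replace it with one that behaves identically. Meanwhile, longer incubation gives RNA more time to degrade and the gel more time to lift. If only the youngest, thinnest-walled sections passed, the counts reaching my models would also be biased by developmental stage.

Would the remaining cloudiness prevent imaging? Probably not, because scattering accumulates with depth, and the objective only has to look through about 10 µm. A wall network visible to the eye can still surround cell interiors with sharp, decodable spots. Transparency is thus a poor test of whether these slides are ready.

Go ahead, but drop the rule of waiting for transparency and replacing slides. I think there is a substantial risk that good sections will never meet it, although I cannot be sure how yours will look. Instead, clear one slide for a fixed period, such as the day at 47°C plus one or two at 37°C, and image it even if the tissue remains visible. If spots are distinct, blanks are low and counts track bulk RNA-seq, use that schedule throughout.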